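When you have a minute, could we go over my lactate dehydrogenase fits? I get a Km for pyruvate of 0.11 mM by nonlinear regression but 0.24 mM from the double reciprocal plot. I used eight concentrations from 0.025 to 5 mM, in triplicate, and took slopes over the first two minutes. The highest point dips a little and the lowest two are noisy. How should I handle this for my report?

Report the nonlinear fit, after checking it for substrate inhibition. The double reciprocal plot gives enormous weight to your two lowest, noisiest concentrations, which probably explains the disagreement.

The dip at 5 mM is expected, because excess pyruvate inhibits LDH. Fit the individual replicates to v = Vmax × S/(Km + S + S²/Ki), then compare with an ordinary Michaelis-Menten fit omitting 5 mM. Km may rise somewhat from 0.11 mM, since ignoring inhibition pulls both Vmax and Km down. Use the inhibition model if Ki is reasonably constrained and the residuals improve. Otherwise, use the simpler fit and show the excluded point as an open symbol, explaining why.

Look at the raw traces too. At 0.025 mM pyruvate, complete conversion changes A340 by only about 0.16 in a 1 cm cuvette, so two minutes could easily run beyond the initial rate. If they curve, take slopes from the first 15 to 30 seconds, ideally within 10% conversion. Keep the noisy points unless there was an identifiable fault, and use less enzyme if you repeat them because of curvature.

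In the report, give Km and Vmax with 95% confidence intervals, the fitted curve and residuals, and the pH, temperature and NADH concentration. Call it an apparent Km, since NADH was fixed, and include the reciprocal plot only as an illustration.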